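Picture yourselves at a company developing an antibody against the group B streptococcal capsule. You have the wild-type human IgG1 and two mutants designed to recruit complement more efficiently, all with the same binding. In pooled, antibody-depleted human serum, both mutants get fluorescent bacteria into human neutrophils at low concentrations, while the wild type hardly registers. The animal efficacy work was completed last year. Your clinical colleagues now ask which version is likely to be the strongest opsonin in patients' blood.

You can answer them from human serum, in the ordinary way. Let me explain why, since some of you will want to add mouse serum.

That addition matters when you are selecting antibodies for a mouse experiment. A wild-type IgG1 can look almost dead with human complement, yet promote uptake with mouse complement and protect the animals. The human assay then promises a bigger gap than the mice will deliver.

But who receives the antibody here? Patients do, and no animal experiment hangs on your answer. If the wild type works poorly with human complement, that weakness is just what your colleagues need to hear about. A better showing in mouse serum would not cancel it.

So pick a level of uptake and divide the wild-type concentration needed to reach it by each mutant's concentration. If the wild type never arrives, give a lower bound. Check that heating the serum removes the effect, confirm in 5% normal human serum with its natural antibodies, and recommend the stronger mutant.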